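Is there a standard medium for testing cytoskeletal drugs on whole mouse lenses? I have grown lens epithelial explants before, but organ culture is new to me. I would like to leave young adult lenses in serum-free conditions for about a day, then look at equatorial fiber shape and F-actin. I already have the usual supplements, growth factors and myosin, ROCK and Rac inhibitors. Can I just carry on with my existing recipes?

The big change is to cut FGF2 to 1 ng/mL, about a hundredth of the dose that differentiates explants. Even 5–25 ng/mL packs basal tips more closely and damps their protrusions enough that you could miss a drug effect. Don't omit it, though, or the hexagonal array deforms and gains extra protrusions and stress fibers.

Use M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. Add 10 µL of 1 µg/mL FGF2 per 10 mL.

Your habitual inhibitor doses may also be excessive. Begin with 40 µM (S)-nitro-blebbistatin, 50 µM Y27632 or 100 µM NSC23766, and expect abnormal fibers at 50, 100 and 200 µM, respectively. Other blebbistatins need their own titration.

Treat these as starting values, since the evidence is narrow. Compare solvent controls with lenses fixed at dissection, matching position from the fulcrum. You want smooth hexagons first and lamellipodia more posteriorly. If the patterns disagree, pick the best of 0, 0.5, 1 and 5 ng/mL FGF2.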